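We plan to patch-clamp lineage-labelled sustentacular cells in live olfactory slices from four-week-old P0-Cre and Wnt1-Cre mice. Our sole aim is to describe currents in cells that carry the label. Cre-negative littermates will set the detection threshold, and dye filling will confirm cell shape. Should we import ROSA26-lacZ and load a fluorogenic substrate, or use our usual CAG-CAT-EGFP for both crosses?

**Best answer.** Most people would ask about autofluorescence, but your Cre-negative threshold handles that.

Putting two drivers on one reporter does resemble a known trap, in which tests with a common blind spot seem to confirm an absence. CAG-CAT-EGFP can miss receptor neurons with either driver, although P0-Cre with ROSA26-lacZ labels some. Experience varies among labs, so anyone excluding a cell type should compare reporters, checking recombination when Cre acts and expression at the study age.

That mistake, however, requires a conclusion drawn from unlabelled cells, and you will draw none. A descendant that stays dark is simply a cell that you won't patch.

Use CAG-CAT-EGFP. It labels patches of sustentacular cells with both drivers, and is visible in living tissue without substrate loading. Find a green patch, record, and confirm the cell's identity from the dye fill.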